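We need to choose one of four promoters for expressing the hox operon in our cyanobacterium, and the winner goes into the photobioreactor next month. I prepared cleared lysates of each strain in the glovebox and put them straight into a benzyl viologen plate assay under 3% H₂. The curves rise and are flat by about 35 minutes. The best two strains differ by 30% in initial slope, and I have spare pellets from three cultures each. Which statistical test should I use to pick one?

Repeat the assay from the spare pellets, desalting each lysate anaerobically and adding 2.5 mM reduced glutathione, before you rank anything. Directly assayed lysate can show about half the attainable rate despite glovebox handling. That shortfall exceeds your 30% gap, and you cannot assume it is equal across strains.

1. Keep everything anoxic. For each lysate, flush a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, plus 10% glycerol. Apply 0.5 mL and recover the protein in about 2.5 mL.
2. Quantify the recovered protein and bring it to 0.5 mg/mL with 2.5 mM reduced glutathione. Dissolve the glutathione that day, since its oxidized form lowers rates.
3. Combine 20 µL with 200 µL of H₂-equilibrated buffer at 30°C, for a final 1 mM benzyl viologen. Monitor 545 nm for 200 minutes, using less protein if readings leave the linear range.
4. Find the absorbance per mM in matching wells, using viologen reduced with titanium(III) citrate.
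5. Verify that neither glutathione alone nor hydrogenase-free lysate produces color. Also add that lysate to prereduced dye, because any reoxidation subtracts from your rates.
6. Fit minutes 0–30, the steepest 30-minute stretch, and minutes 120–150. Calculate µmol H₂/min/mg as blank-corrected slope per minute × 0.22 mL ÷ (2 × absorbance per mM × mg protein per well).

Compare the steepest-window activities by one-way ANOVA with Tukey intervals, counting cultures as the replicates. Report the other windows too, but avoid ranking on initial slopes, which can reflect different lags.

Evidence for this treatment comes from a single species, and the gain varies between preparations. Split one lysate into untreated, column-only, and column-plus-glutathione portions to see what it does for yours. Finally, this assay measures uptake in extracts. If the reactor is meant to produce H₂, measure production in the leading strains before committing.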